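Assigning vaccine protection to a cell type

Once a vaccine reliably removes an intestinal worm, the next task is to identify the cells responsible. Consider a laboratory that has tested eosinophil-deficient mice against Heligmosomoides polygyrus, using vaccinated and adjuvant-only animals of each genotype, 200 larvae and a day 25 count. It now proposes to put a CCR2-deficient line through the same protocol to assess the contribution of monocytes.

Changing to a monocyte defect puts survival in question. Larvae exit the bowel wall 7–9 days after challenge, when unvaccinated CCR2-deficient animals may suffer fatal bleeding. Their vaccinated counterparts survive and expel the parasite. A design suitable for eosinophils can consequently lose a control group.

This hazard is not well characterised and should be checked locally in a few unvaccinated mutants. Humane endpoints are set beforehand, and weight, posture, pallor and faecal blood are monitored across days 6–10. Casualties are examined for haemorrhage. Where mortality appears, matched groups are sampled on days 5–6, which reveals establishment and cellular recruitment only.

The principal late result is the difference in burden between the vaccinated genotypes, reported with a confidence interval and survival figures. Protection equals 1 − (vaccinated mean / control mean), with any use of wild-type controls stated. Lost groups are recorded as unavailable, and interaction testing is reserved for experiments in which all groups remain largely complete. Interpretation also requires confirming the intestinal cell deficit and inspecting the wall for retained live worms.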